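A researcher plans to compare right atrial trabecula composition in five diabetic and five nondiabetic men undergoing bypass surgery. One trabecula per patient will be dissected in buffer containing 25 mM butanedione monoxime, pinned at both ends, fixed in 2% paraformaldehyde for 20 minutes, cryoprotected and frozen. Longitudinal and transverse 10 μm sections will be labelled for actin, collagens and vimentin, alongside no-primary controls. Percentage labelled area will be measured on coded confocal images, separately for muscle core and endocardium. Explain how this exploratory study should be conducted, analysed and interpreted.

The preparation suits the question. Butanedione monoxime limits contracture during dissection, pinning preserves alignment, and brief fixation is reasonable for a thin trabecula. Each should be pinned just taut, its diameter recorded, and sections taken away from the damaged ends.

Geometry is the first possible source of error. A thin trabecula contains proportionally more collagen-rich endocardium, so a difference in diameter could masquerade as fibrosis. Measuring core and endocardium separately largely removes this, provided the boundary follows a fixed rule. Transverse sections are best for area fractions and endocardial thickness, while longitudinal sections show organisation and can graze the surface layer.

Autofluorescence from lipofuscin and elastin could also add labelled area in older human tissue. It would need to exceed the threshold and differ between groups to mislead, and the no-primary controls allow it to be recognised and excluded. Finally, vimentin marks endothelial and other interstitial cells as well as fibroblasts, so it should be reported as vimentin-positive area unless cell identity is confirmed.

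The study can proceed as planned, with common acquisition settings and thresholds and systematically sampled fields. Labelled area should be divided by compartment area and averaged to one value per patient for each marker, compartment and orientation. All ten patients should be shown, with group differences and intervals. More collagen with less actin in the core would suggest relative fibrosis associated with diabetes, whereas similar values would leave moderate differences unresolved. Either finding would be preliminary and apply to atrial trabeculae from men requiring bypass surgery.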